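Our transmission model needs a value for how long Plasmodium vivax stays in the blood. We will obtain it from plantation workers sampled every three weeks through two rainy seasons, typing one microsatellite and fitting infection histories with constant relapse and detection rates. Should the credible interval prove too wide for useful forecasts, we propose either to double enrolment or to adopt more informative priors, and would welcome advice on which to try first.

Before choosing, consider what a string of matching samples can tell you. It could be one continuous event or several recurrences bearing the same label. Wherever rival explanations fit equally well, the structure of the analysis tips the balance, and more records of the same kind may simply make you surer of its preference.

In your workers, the rivals are a lasting blood infection and brief ones linked by relapses with the same allele. This type of model is known to lean towards the second, underestimating both blood-stage duration and time to relapse. Either of your options could therefore deliver a tight interval around a value that is far too low. The forecasts would then credit too much carriage to frequent relapse and too little to persistence.

I would spend the next effort on simulation. Generate cohorts with your three-week visits over a grid of durations, Weibull shapes, detectabilities and relapse rates, including means several times the fitted one. Refit without changing the priors, and plot estimated against true duration. Unless the long values come back correctly, describe your estimate as a probable lower bound. Then run the forecasts across all the true durations and relapse rates that could have produced your fit, including those beyond its credible limits.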